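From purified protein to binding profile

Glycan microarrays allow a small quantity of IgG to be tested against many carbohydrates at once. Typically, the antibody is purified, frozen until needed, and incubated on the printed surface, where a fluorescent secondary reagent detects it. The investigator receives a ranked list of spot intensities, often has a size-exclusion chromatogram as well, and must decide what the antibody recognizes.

Most workers freeze IgG in additive-free buffer and trust a normal chromatogram, but freezing can create convincing false binding that chromatography misses. Instead, add 0.2 M trehalose or 1% bovine serum albumin, as final concentrations, before the first freeze, and thaw each aliquot once. Then let the array report on sample quality. Identify artifact-prone spots, such as dinitrophenylated albumin, by running a protein-specific control antibody both fresh and repeatedly frozen without protection. An antibody that binds only those spots should receive no specificity assignment until it is retested from fresh material.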